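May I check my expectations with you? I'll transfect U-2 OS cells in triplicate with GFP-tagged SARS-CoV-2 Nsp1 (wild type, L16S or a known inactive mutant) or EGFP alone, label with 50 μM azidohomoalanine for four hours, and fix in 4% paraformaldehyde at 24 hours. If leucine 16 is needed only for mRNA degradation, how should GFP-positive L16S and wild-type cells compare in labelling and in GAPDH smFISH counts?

Let's separate the two activities. Nsp1 blocks translation by placing its C-terminal region in the ribosome's mRNA entry channel, while degradation also needs its N-terminal domain, where leucine 16 sits. The block can operate without degradation, so a preserved transcript need not be translated.

Now suppose we reached the wrong conclusion although wild type, the inactive mutant and EGFP all behaved. None of those controls tells us whether L16S accumulates properly. Replacing leucine with serine could destabilize the protein, and too little Nsp1 would spare GAPDH mRNA. But a shortage severe enough to abolish degradation should also relieve the translation block, since both depend on ribosome binding. We would then see azidohomoalanine labelling recover too. We are also selecting GFP-positive cells and can compare them at matched brightness. If anything, a degradation-defective Nsp1 may spare its own transcript and accumulate better. Low abundance is therefore unlikely to imitate a clean separation of the activities.

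We might also wonder whether the surviving mRNA would restore labelling by itself. It could add some signal in weakly expressing cells, where many ribosomes remain free. By our labelling window, roughly 20 to 24 hours after transfection, clearly expressing cells should be limited mainly by blocked ribosomes, so extra mRNA should give only modest recovery.

If leucine 16 is needed only for degradation, we should see strongly reduced labelling in both L16S and wild-type cells, with L16S similar or slightly higher. GAPDH smFISH should separate them: counts should be low with wild type, while L16S counts should stay near those of EGFP and the inactive mutant.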